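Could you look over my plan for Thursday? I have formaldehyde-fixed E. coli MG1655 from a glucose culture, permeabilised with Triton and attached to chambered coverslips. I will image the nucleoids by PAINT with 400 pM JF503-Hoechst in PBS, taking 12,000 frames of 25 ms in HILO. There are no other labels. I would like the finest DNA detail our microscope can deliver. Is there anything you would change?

I would change the buffer. Dilute the probe in freshly made 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 once the MEA is in. Skip the oxygen scavenger.

PBS seems sufficient because the probe blinks by binding and leaving, but it yields fewer photons per frame. With JF503-Hoechst, expect the Tris–MEA mixture to cut localisation error by roughly a third, which is like doubling your signal. Although thiols send many dyes dark, this probe's binding events last about as long as they do in PBS, so your exposure can stay.

On Thursday, record one field in each buffer, using the same cells and settings and washing at least three times in between. Compare photons per frame and nearest-neighbour precision on unmerged localisations. Look for shortened events, which could signal induced blinking, and for a falling localisation rate. If neither appears, collect your data and merge consecutive localisations.

Use the whole recipe, since nobody should assume MEA alone is responsible: buffer species, salt and pH also differ from PBS.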